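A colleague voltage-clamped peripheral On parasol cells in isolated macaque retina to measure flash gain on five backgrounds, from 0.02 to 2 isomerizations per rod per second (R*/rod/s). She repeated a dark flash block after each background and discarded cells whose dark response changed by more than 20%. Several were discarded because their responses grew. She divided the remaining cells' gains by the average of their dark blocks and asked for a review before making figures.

The discarded cells may have been stable. Weak responses are suppressed by the circuit in darkness, and this suppression appears weaker after a background, even one that bleaches almost nothing. Growth alone therefore does not establish drift. The retained cells are also uncertain, because the same increase could have concealed rundown. Averaging in the later blocks can enlarge the denominator and lower every normalized gain.

She should renormalize to each cell's first dark block, provided that the tissue had seen no earlier background, and give its flash strength. She should then reconsider the exclusions using any dim background that was repeated. Without one, stability remains unverified.

In new recordings, she should complete a dark series at several flash strengths first. She should then deliver a fixed flash on about 0.05 R*/rod/s, where responses are linear, and repeat that block after each test level. Only lasting shifts beyond trial-to-trial uncertainty should trigger exclusion. Simply lengthening the dark pauses is unreliable, because the recovery time is not well known.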